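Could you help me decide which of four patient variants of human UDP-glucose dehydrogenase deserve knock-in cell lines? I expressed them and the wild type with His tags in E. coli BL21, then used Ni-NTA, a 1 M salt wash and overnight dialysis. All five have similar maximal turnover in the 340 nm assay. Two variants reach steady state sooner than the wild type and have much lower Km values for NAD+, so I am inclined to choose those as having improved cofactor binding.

Postpone the choice, because your ranking may reflect how much inhibitor each protein retained. Wild-type enzyme from E. coli carries UDP-4-keto-xylose through salt washes and dialysis. This creates a lag and can inflate the NAD+ Km tenfold or more while barely changing turnover. A variant that retains less would look improved.

1. Reload all five proteins and wash with 50 mM sodium tetraborate, 100 mM NaCl, pH 9.2, without glycerol, until the 260 nm peak passes. This wash is established on cobalt, so check your Ni-NTA fractions for lost protein.
2. Elute with 300 mM imidazole in phosphate and dialyze.
3. Scan each protein at about 7 mg/mL, boil for one minute, cool, centrifuge and scan the supernatant. With 1 cm absorbances, divide supernatant A262/9,820 by (original A280 − supernatant A280)/50,600. Extend the wash unless this ratio is near zero.
4. Confirm that the wild-type lag disappears and returns after five minutes with 1 µM UDP-xylose.
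5. Remeasure Km values and UDP-xylose inhibition, and choose variants whose differences persist.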